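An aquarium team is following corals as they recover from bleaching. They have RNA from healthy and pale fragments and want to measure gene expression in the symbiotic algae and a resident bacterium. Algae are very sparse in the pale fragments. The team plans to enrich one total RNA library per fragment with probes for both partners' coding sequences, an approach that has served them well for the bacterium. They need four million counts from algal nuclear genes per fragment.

**1. What should change in the plan, and why?**

They should reserve total RNA for the bacterium and poly(A)-select a separate aliquot before algal capture. Coding baits can leave abundant multimapping rRNA in eukaryotic data, even when bacterial reads are 90% coding. Only 20-30% of mapped algal reads may be countable without selection, with pale fragments faring worst, compared with around 50% with it. Selection would be unsuitable for studying untailed transcripts.

**2. How many reads would a pale fragment need if 20% mapped to the algae?**

Use reads = desired counts / (target-mapped fraction × coding fraction). Total RNA requires 4 million / (0.2 × 0.2), or 100 million, plus a margin for duplicates. A coding fraction of 0.5 cuts this to 40 million, and selection may improve the mapped fraction too.

**3. Can the team rely on these estimates?**

No, because support is limited and findings differ among laboratories. They should sequence their palest fragment first, map against all partners without discarding multimappers, inspect the rRNA share, and recalculate from their own fractions.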